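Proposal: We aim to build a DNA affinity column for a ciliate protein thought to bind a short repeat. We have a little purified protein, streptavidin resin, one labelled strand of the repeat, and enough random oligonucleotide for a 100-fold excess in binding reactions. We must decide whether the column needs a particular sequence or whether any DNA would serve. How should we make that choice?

Review: Your materials suggest a competition gel shift, which would set a scarce ligand against a plentiful one for very little partner. Whenever a supply is divided that way, abundance can make up for weak attraction. Chemists also meet competition for a limited supply when making guanidines: the bulky base tetramethylpiperidine captures an intermediate intended for another amine, and the desired product suffers.

In your tubes, random DNA would draw protein away from the probe. With limiting protein and saturating probe, even a tenfold weaker competitor at that excess removes about nine-tenths of the band. You might then settle for generic DNA and forfeit a much more selective column.

Loss of the shift is compatible with strong sequence preference, and the strand you happen to have labelled may be the poorer bait. Choose by direct measurement. Order biotinylated versions of both strands, the duplex, and scrambles of the same length and composition. Include several repeat numbers at constant total length, since one copy may bind poorly. Load them equally and sparsely on a surface plasmon resonance chip, titrate the protein, and take the DNA with the lowest apparent dissociation constant forward to the resin.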